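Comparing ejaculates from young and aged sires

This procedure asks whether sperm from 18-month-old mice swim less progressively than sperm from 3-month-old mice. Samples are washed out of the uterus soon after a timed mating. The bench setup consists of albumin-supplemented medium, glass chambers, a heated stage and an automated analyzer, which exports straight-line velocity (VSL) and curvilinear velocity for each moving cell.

A quick run on untreated glass could mistake an age difference in stickiness for a difference in speed. Despite albumin, most newly ejaculated sperm catch on glass by the head while still beating. With a fraction f held throughout tracking, mean VSL ≈ (1 − f) × free VSL, so holding half the cells halves the result.

1. Prevent attachment, because deleting affected tracks leaves a possibly atypical minority. Dip clean, warmed slides and coverslips in molten 0.5–1% aqueous agarose, drain, and dry.
2. Face the coatings inward across 100 µm spacers, since either wall can catch cells. Rehydrate with medium at 37°C and drain.
3. Prove the coating on a fresh ejaculate split against untreated glass, as this general recipe may fail. Epididymal cells adhere too rarely to test it.
4. Inspect the videos for temporary or lasting head attachment. Proceed at about 10% or less with beating preserved. Otherwise, look for bare patches or switch to poly-HEMA.
5. Record both ages after the same brief interval. Waiting only partly releases cells, and those released tend to be hyperactivated.
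6. Report free-track kinematics and attachment per sire. If attachment varies with age, show whether restoring those tracks alters the answer.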